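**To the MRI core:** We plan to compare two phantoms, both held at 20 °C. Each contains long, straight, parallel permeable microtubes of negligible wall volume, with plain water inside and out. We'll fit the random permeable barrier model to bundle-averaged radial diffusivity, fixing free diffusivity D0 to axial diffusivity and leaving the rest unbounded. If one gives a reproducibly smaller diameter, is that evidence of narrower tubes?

**Reply:** A temperature difference would ordinarily be the concern, but you are holding both at 20 °C.

You are also pinning a parameter, and a wrongly pinned value displaces the estimates that depend on it. Ecologists, for instance, underestimate ammonia oxidation when they treat an isotope label as constant while it is being diluted. In muscle, axial diffusivity probably exceeds D0, making fibres seem narrower and more permeable.

Such distortion needs a gap between the imposed and true values. Your water meets no obstacles along the tubes, and it is the same liquid everywhere, so its axial diffusivity is its free diffusivity.

Fix D0 as proposed, and take a reproducibly smaller fitted diameter as evidence of narrower tubes, provided that the tubes fill the same fraction of each bundle.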